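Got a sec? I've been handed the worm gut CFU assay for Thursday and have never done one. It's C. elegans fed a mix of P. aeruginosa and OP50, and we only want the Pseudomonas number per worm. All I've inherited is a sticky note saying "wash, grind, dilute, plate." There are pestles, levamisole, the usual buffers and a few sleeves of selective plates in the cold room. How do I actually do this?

You wash off external bacteria, grind a known number of worms and plate on agar that suppresses OP50. Work at containment level 2, with at least three tubes per condition.

- Pick about 15 worms per tube into M9 with 25 mM levamisole, which stops pumping and defecation. Adding 0.01% Triton X-100 prevents sticking.
- Wash three times with 1 mL of the same, letting them settle.
- Incubate for 30 to 60 minutes in levamisole with 100 µg/mL gentamicin, if your strain is susceptible, then wash three times without antibiotic. Otherwise, use extra washes.
- Count the remaining worms, leave them in 200 µL and plate some supernatant to check for external bacteria.
- Grind for about a minute, until no intact worms remain under the dissecting scope.
- Dilute tenfold in PBS (but see below for LB-triclosan plates) to 10^-4, spot 10 µL of each step, including neat, in triplicate, and incubate overnight at 37 °C.

CFU per worm is colonies times dilution factor times homogenate volume over plated volume, divided by worm number. So 20 colonies at 10^-2 from 10 worms gives 4,000.

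Before Thursday, practise grinding and streak both strains on those plates. Cetrimide, Pseudomonas isolation agar or LB-triclosan should grow only the Pseudomonas. Dry the plates well so the spots stay separate.

If they are LB-triclosan, do the final washes, grinding and dilutions in cool LB and plate promptly, because half an hour in PBS can stop live P. aeruginosa forming colonies on that agar. Whether M9 does this too is unknown, so check that pure culture put through your buffers counts equally on selective and plain LB plates.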